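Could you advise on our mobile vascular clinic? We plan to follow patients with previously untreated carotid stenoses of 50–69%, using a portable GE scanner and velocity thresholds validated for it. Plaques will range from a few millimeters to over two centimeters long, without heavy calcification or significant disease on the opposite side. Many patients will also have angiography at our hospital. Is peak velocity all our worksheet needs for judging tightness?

Add total lesion length. Longer de novo stenoses can give slightly faster Doppler readings, even though extra resistance suggests slower flow, so velocity alone may overstate their tightness. This is known from mostly moderate carotid lesions on a Toshiba Aplio, and results differ between labs. On your portable unit it is a risk to check.

1. Record length at every visit, while grading with your validated thresholds.

2. Send borderline cases for other imaging.

3. Collect independent lumen areas by angiographic densitometry or intravascular ultrasound where available. Measure angiographic length in diastole, in the view where it is longest, and confirm that your duplex lengths agree.

4. Regress log peak-systolic velocity on log area and log length. You may need 200–300 lesions.

5. Look for a clearly positive length coefficient, then test whether including length improves grading in held-out patients.

A positive coefficient would not prove causation, since longer plaques may simply be more irregular. Unless these checks pass, keep length on the worksheet and leave every grade uncorrected.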